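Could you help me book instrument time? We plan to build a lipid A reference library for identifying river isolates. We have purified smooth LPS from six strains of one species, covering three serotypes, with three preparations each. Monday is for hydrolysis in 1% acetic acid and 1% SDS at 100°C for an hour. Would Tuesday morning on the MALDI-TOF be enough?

Your date depends on material of six origins responding alike to one treatment. A shared setting serves best whichever samples it happens to suit, and misrepresents the rest. Lung cell biologists meet this when the support cells that primary cells need make stem-cell-derived ones lose their identity markers.

Your shared setting is the hour in acid. Even within a species, a strain can need about four times the acid, SDS and time, probably because its LPS core differs. Serotype is a warning, though it won't tell you which strain resists. Since intact LPS is barely detected, you could file a clean spectrum of an unrepresentative fraction as your reference.

Book Thursday or later, and reserve spare LPS. First hydrolyse a little from each strain beside one known to cleave. Silver-stain an SDS-PAGE gel of equal treated and untreated amounts, plus a tenfold dilution of untreated LPS. A residual O-antigen ladder fainter than that dilution suggests at least roughly 90% cleavage. Where the ladder persists, raise acid and SDS to 2%, then 4%, sampling hourly for four hours at each strength. Use the mildest treatment that clears it. For any strain needing escalation, confirm the spectrum on an independent preparation hydrolysed in 1 M acetic acid at 100°C for 1.5 to 4 hours.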